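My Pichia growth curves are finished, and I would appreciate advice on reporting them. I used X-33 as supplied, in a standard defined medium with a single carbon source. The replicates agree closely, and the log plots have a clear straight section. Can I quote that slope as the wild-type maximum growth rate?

Tidy curves can arise when every flask shares the same bottleneck. X-33's His4 carries a C557G defect, so without histidine your slope probably falls below the maximum.

Rerun with histidine from the preculture onward, allowing 10–15 mg per gram of anticipated dry biomass. Include unsupplemented and double-dose cultures, take hourly ODs, and refit the exponential ln(OD) slopes. Trust the rate once extra histidine stops increasing it.

Reserve "wild type" for a measurement on Y-11430 (CBS7435). Whatever the catalog says, X-33 still has over 70 further mutations from GS115.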